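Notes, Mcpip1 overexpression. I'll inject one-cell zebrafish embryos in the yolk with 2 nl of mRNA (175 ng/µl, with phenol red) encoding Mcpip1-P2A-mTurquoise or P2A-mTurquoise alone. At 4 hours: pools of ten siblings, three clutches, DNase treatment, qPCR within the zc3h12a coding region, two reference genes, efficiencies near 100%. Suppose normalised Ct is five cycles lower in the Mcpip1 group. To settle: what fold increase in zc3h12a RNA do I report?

At near 100% efficiency, product doubles each cycle, so every cycle of difference in normalised Ct represents a twofold difference in starting template. Primers within the coding region amplify both the injected message, 350 pg per embryo, and the embryo's own transcript. The control mRNA lacks that sequence, so the controls give the endogenous baseline.

Could the puncture and injected fluid shift that baseline? Both groups are siblings receiving the same needle, volume and dye, and they are collected at the same age. Any response to injection is therefore shared, and it is already part of the baseline against which the added Mcpip1 message is measured. It gives no reason to adjust the figure.

The ΔΔCt is −5, and the fold change is 2^5 = 32. I will calculate ΔΔCt for each clutch and show the spread across the three.

Report an approximately 32-fold increase in total zc3h12a RNA, injected plus endogenous, at 4 hours relative to P2A-mTurquoise-injected siblings.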